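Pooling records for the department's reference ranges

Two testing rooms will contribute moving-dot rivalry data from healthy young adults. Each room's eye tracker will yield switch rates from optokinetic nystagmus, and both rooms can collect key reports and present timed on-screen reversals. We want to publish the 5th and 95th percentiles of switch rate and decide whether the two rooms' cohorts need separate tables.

1. Check agreement before calculating percentiles. At least one detector overcounts the slowest switchers and undercounts the fastest despite strong correlation with references, which would make a reference range too narrow.

2. Collect reported rivalry and timed reversals, from slow to fast, in both rooms. The tails matter most here, and timed reversals are free of reporting noise.

3. Plot each cohort's detected rates against each reference, with the identity line. High readings at the slow end and low readings at the fast end reveal compression.

4. Compare slopes, offsets, hits, false detections, blinks and tracking loss. Unequal errors can hide, enlarge or create a cohort difference.

5. Retain and report raw values, because a fitted correction may not restore the true limits.

6. Let the plots determine the tables. If points follow identity, compare and tabulate normally. If both cohorts share one flattened line against each reference, label the range detector-specific and any cohort gap a probable underestimate. If errors differ or are unknown, confirm the gap with another measure before either pooling or splitting the tables.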